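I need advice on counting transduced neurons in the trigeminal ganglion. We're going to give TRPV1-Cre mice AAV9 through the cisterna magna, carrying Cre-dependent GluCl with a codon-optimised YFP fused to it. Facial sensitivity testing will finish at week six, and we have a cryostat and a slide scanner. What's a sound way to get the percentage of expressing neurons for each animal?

Before choosing a stain, consider how much marker one cell will hold. A reporter joined to a low-abundance protein may barely exceed tissue background, and then the percentage shifts with the threshold, usually missing the dimmest cells.

In dorsal root ganglia, intrathecally delivered GluCl can be too weak to score even after immunostaining, probably because the channel fusion accumulates poorly. You're sending the same kind of protein to similar neurons, so I'd suspect that you too would underestimate coverage. Comparing antibody and mRNA counts on adjacent sections would settle it.

Build the measurement around amplified in situ hybridisation for the tag's transcript. Because your YFP is recoded, have the supplier confirm that the eGFP probe matches, or make one that does, before you cull. Cut RNase-free cryosections, costain for neurons, and scan at fixed settings. Score 300 or more neurons per mouse, calling them positive above the mean plus two standard deviations of identically processed negative-probe sections. Finally, measure leak the same way in Cre-negative mice that received your virus.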